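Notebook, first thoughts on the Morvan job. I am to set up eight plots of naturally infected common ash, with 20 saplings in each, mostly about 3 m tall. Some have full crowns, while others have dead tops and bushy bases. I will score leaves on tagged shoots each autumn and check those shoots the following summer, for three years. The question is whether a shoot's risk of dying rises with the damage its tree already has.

My instinct is to put every tagged shoot in one model, expecting the growth at those bushy bases to be at least as sick as anything else. That would be a mistake. On naturally infected common ash saplings, shoots with more than 20 leaves get less leaf necrosis and die far less often by the next growing season. This comes from comparing a small group with unmatched shoots, but allowing for it costs me very little.

What matters most is where those shoots grow. They are usually collar sprouts on the worst trees, so they would collect in my damaged class and could pull its mortality down. Ordinary shoots have roughly four times the odds of dying on trees with dieback as on trees with little or none, and that is the very contrast I would be blurring. A few sprouts would hardly show in the overall average.

Here is what I'll do.

1. I'll tag the terminal shoots of two lower branches that I can reach on each sapling.
2. Every year I'll score crown dieback on its own, and take the tree's health class from that.
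3. Each September I'll count total leaves, leaves with lesions and leaf scars on every tagged shoot.
4. The next summer I'll enter each shoot as living or dead. If it was girdled below the annual shoot, I'll enter it as missing.
5. I'll filter out shoots with more than 20 leaves, as my initial threshold, including any tagged as replacements in later years.
6. I'll declare that exclusion and tabulate the group's share of the records, its necrosis and its mortality, so that the information stays available.

The main model will be a logistic regression of death on crown class, using shoots with 20 leaves or fewer and allowing for plot, year and sapling.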